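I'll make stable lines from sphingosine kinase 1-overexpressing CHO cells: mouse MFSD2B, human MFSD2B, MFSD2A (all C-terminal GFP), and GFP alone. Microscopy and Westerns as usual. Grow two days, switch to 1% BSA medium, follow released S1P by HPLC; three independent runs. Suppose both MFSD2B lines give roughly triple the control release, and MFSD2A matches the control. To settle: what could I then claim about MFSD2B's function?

This release assay was built around cultured cells that make ample S1P, export little unaided, and have an extracellular carrier to receive it. Your system meets those conditions: sphingosine kinase 1 supplies substrate, CHO cells give a low background, and 1% BSA collects the product. It also needs MFSD2B, normally found in erythroid cells and platelets, to reach the CHO surface in working form.

The GFP tag could impair folding or trafficking, but that would usually reduce export and is very unlikely to create a threefold gain in both orthologues. It matters more for the MFSD2A negative, which your microscopy and Westerns will help you interpret. Nonspecific leakage or unequal S1P production could also raise release, but would have to affect both MFSD2B lines substantially while sparing a related membrane protein in the same parental background. That is unlikely with healthy cultures.

You could claim that mouse and human MFSD2B each promote S1P export from CHO cells, strongly supporting a conserved role as an S1P exporter. Given comparable surface expression, MFSD2A does not detectably share that activity under these conditions. Direct transport by the purified protein, its driving force and its contribution in blood cells would remain separate questions.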